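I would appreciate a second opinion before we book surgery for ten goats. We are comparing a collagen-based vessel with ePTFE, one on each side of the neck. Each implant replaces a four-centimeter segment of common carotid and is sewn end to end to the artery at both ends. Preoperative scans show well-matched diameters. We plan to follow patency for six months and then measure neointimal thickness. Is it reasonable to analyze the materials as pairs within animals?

A goat's head drains through its jugular veins, and grafts that empty into those veins tend to narrow them. That is why bilateral carotid-to-jugular shunts can cause brain edema within about four weeks, and why one per animal is preferred. Reports of that hazard are few and mixed, so check it with serial vein imaging if you ever move to shunts.

Your implants join artery to artery. Neither jugular receives an anastomosis or arterial flow, so that concern gives you no reason to abandon pairing.

Go ahead with both materials in each goat. Randomly choose five animals to receive collagen on the left, and give the other five collagen on the right. Use your normal precautions for carotid clamping and postoperative neurological observation, and scan the grafts on a fixed schedule.

For thickness, subtract the ePTFE value from the collagen value in each goat and report the mean difference with its confidence interval. For patency, tabulate paired outcomes and use an exact McNemar test, recognizing that ten pairs give little power. Account for every implant, including early losses.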